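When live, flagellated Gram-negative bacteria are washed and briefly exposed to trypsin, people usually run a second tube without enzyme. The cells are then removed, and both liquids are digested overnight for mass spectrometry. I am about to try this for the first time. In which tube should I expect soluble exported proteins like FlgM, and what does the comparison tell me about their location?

Protease treatment can change which exported proteins are released or recovered, so secretion need not contribute equally to the two tubes. Expect FlgM alongside flagellin with trypsin, and little or none without it, despite overnight digestion. Subtraction would therefore wrongly place it on the surface. Assign hits to surface-anchored, secreted or cytoplasmic groups first, and describe trypsin-only secreted hits as showing protease-dependent recovery. The evidence is limited, so check the pattern in your own replicates. It applies to brief incubations of washed cells, since secreted proteins accumulate during long ones.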